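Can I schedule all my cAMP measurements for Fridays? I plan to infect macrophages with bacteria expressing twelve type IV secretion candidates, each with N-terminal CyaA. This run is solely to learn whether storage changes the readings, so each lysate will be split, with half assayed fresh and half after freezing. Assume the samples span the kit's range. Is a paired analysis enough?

Best answer: Yes. Having just one tagged form of each protein did make me pause, since an attachment can impair the very activity being measured. A bulky tag on a Toxoplasma kinase, for instance, can reduce the parasite's gliding before the kinase is deliberately removed, making it seem unnecessary. Similarly, some secretion substrates are delivered efficiently only with C-terminal CyaA, so a negative from your orientation is inconclusive even with good expression.

That misleads you only if you draw conclusions about the candidates. You are comparing halves of one lysate, and any effect on delivery is over before you divide it. Keep your twelve constructs, compare frozen with fresh values pair by pair across the range, and adopt Fridays if they agree within your assay's usual precision.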